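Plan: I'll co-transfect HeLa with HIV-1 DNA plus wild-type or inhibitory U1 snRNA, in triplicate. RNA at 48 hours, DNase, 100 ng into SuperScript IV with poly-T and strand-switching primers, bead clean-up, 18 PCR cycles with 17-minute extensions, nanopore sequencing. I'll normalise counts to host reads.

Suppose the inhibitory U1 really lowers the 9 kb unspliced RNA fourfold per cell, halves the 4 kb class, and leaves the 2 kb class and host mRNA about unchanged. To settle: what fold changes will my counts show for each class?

PCR-based cDNA sequencing works best on ordinary polyadenylated messages of roughly 1–3 kb, and relies on complete copying and comparable amplification. The 9 kb RNA fits poorly and will be heavily under-recovered, even with long extensions. However, each class is compared with itself, so a constant recovery factor cancels. Turning a fourfold fall into a twofold fall would require recovery to double in one condition, which is unlikely with matched RNA quality, input, clean-up and cycling. Unchanged host mRNA provides a suitable denominator.

The method also assumes that reads identify their source, whereas HIV transcripts share their 3′ ends. Truncated env reads could come from either the 9 kb or the 4 kb class, and forcing an assignment would blend their changes. Requiring diagnostic splice junctions, or gag-pol sequence for unspliced RNA, avoids this at the cost of depth.

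The host-normalised counts should therefore show inhibitory-to-control ratios of about 0.25 for 9 kb RNA, 0.5 for the 4 kb class and 1 for the 2 kb class. The 9 kb estimate will be the noisiest, and proportions between classes within a sample will not reflect their true abundances.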